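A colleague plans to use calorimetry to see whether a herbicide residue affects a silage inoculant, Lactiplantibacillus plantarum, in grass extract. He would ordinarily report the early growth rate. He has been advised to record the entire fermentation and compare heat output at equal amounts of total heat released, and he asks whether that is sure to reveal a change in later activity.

Yes, provided the change in heat flow exceeds replicate scatter, although it will not reveal the cause. Early rates alone miss effects that begin later. Uranyl produces such an effect in one Lactococcus lactis strain, and this run will show whether his herbicide does.

He should record triplicate controls and two doses spanning his range, from one inoculum, back to near baseline. After subtracting cell-free blanks, he should overlay heat flow against cumulative heat, retaining time plots for lag. If later peaks change more than the initial slope predicts, he should report each phase.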